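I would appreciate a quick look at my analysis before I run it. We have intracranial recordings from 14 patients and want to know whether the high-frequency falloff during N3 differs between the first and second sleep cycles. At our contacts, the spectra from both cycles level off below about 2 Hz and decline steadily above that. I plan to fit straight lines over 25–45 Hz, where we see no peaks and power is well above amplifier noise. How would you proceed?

Straight-line fitting is the standard approach, and its weakness is that a bend moving within or near the fitted band can masquerade as an exponent change. That is why 1–45 Hz intracranial stage comparisons should focus on knee frequency. Your band starts more than ten times above the bend in both cycles, so its influence is negligible.

Go ahead as planned. Regress log power on log frequency over 25–45 Hz, average the slopes across contacts for each patient and cycle, and report the paired difference with its confidence interval.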